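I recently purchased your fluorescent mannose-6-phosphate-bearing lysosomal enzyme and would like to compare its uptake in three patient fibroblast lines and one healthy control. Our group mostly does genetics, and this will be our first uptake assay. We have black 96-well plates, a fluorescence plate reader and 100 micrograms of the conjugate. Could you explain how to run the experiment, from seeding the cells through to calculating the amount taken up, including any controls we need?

Measure uptake in washed cell lysates, with and without competing mannose-6-phosphate (M6P).

- Seed 10,000 cells per well in culture-treated plates, matching passages, and grow for 48 hours.
- Add 100 µL of 25 nM conjugate in medium with heat-inactivated serum for four hours at 37°C (0.25 µg per well for a 100 kDa enzyme).
- For each line, run triplicates of conjugate alone, conjugate plus 5 mM M6P, and untreated cells. Include cell-free conjugate wells to check sticking.
- Wash three times with cold PBS, then lyse in 100 µL of buffered 0.1% Triton X-100.
- Read against conjugate standards in untreated lysate, and measure protein by BCA.

Convert blank-subtracted fluorescence to ng per mg protein, then subtract the M6P value for receptor-mediated uptake. Pilot the healthy line first, incubating overnight if signal is weak.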